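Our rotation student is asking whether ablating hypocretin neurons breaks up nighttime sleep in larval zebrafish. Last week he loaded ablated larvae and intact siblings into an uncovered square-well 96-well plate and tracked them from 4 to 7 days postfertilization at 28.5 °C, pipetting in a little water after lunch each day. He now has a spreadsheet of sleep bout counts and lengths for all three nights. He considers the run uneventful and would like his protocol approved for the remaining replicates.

The lunchtime pipetting is the part to change. Between visits, water leaves and salt stays, raising concentration by a factor of 1/(1 − f) for a fractional loss f. Losing 15% would make the medium about 18% saltier. Each addition then delivers a sudden dilution along with a physical disturbance, neither of which belongs in a sleep experiment.

He should cover the plate with the clear adhesive film used for quantitative PCR. This looks as though it would deprive the fish of oxygen, but no harm is evident over days 4 to 7. Behavior is said to be stronger and longer lasting than with refilling. How much stronger is unknown, and the link to salinity is likely but unproven.

For each replicate, he should plate larvae individually on the evening of day 4 in embryo medium to rim height, roughly 650 µL. After drying the rims, he should apply the film from one side across and firm it around every well. Some wells will catch bubbles that can mislead the tracker, and these must be logged and left out. A practice plate will tell him how many additional larvae to load.

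The plate then goes into the tracker, preferably in water recirculating at 28.5 °C. He needs fresh movement thresholds with the film on, verified against video with the lights on and off. From then on, he should check temperature and tracking without opening the box, and give no water, food, or fresh medium. Afterward, he should examine the larvae and remove any other wells with bubbles or leaks from the comparison.

Counting each still period of a minute or more as sleep, he should graph sleep and activity by day and night. Intact siblings should cycle clearly, with vigorous daytime swimming to the end. A decline calls for checking health, temperature, and the seal, and for comparing sealed siblings with refilled ones.

He should pilot any move to older larvae, longer recordings, smaller wells, or another film. Experiments needing mid-run access still require open wells and daily water for every group.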